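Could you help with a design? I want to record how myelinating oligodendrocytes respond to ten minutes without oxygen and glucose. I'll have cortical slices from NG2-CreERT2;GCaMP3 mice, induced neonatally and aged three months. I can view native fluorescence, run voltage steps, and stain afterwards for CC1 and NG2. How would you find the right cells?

Start by asking what else would pass the tests you have available. An identifying trait can look exclusive simply because the nearest relatives were left out of the comparison, and those relatives then swell the count. Mycologists meet this with a PCR meant for *Verticillium dahliae*, which can give the same band from a similar fungus on the same crops. That cross-reaction is unexplained, so the connection is only one of reasoning.

Your near relative is the premyelinating oligodendrocyte. It has a linear current–voltage curve and is CC1+/NG2−, so you could mistake its vulnerability for that of a myelinating cell.

Following the green signal probably makes matters worse. The evidence is only qualitative, but GCaMP3 fluorescence falls as these cells mature. Visible cells with that profile are most likely differentiating and negative for myelin basic protein (MBP), even at your chosen age.

I would target with a reporter that you have confirmed stays bright in myelinating cells. Put biocytin in the pipette, then stain for MBP using 1% Triton and four nights in primary antibody. Count a recording as myelinating only when you can follow filled processes into MBP-positive sheaths.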